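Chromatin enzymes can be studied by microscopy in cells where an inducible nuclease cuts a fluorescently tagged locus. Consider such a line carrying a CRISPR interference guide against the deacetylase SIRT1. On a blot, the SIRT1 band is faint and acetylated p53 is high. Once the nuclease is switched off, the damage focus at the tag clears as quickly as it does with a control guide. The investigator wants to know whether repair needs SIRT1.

Such data can arise because blots average over whole cells, while one locus may need very few molecules. Leftover SIRT1 can still gather there, sometimes late.

Before interpreting clearance, measure SIRT1 and its substrate mark, H4K16ac per total histone, at the locus before cutting and throughout repair. Use chromatin immunoprecipitation if imaging is too insensitive. Wherever control occupancy clearly exceeds background, divide the background-subtracted knockdown signal by the control's. If SIRT1 arrives or acetylation falls, the requirement is unresolved. Repeat these measurements with a knockout, degron, or inhibitor.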